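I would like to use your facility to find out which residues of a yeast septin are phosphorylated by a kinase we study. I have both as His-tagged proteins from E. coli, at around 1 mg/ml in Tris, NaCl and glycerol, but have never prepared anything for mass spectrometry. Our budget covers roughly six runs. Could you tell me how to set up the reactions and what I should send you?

Set up three 50 µl reactions: complete, without ATP, and with kinase-dead enzyme (or without kinase). Preparing each twice uses your six runs. Use one septin batch throughout, since even protein from E. coli can already carry phosphate, and only sites that rise above the controls count.

Use 10 µg septin and 1 µg kinase in 50 mM Tris pH 7.5, 100 mM NaCl, 10 mM MgCl2, 1 mM DTT and 1 mM ATP. Incubate for an hour at 30 °C, then stop with SDS sample buffer. Check a little of each by Phos-tag first, to avoid paying for a failed reaction.

Run the rest on ordinary SDS-PAGE, which removes the salt and glycerol, and stain with colloidal Coomassie. Wearing gloves, cut each septin band into its own tube with a clean blade.

Send us the chilled bands, a gel image and both tagged sequences, mentioning if the proteins run close together. We will handle digestion.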